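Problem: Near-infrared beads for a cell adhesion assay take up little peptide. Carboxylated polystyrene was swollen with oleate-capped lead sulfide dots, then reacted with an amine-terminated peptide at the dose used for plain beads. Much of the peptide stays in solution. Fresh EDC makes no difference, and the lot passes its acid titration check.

Suspect dots sitting on the surface. They can leave only about a third of the carboxyls couplable while titration, which counts anything protons reach, holds steady or climbs. This is known from cadmium-based dots, so test your material. Activate loaded and plain beads with EDC/sulfo-NHS, saturate with the cleavable amine N-APPA, and wash. Treat with 4 mM TCEP for 45 minutes, spin out the beads, and quantify released 2-thiopyridone at 343 nm (ε = 8,000 M⁻¹cm⁻¹). Divide moles by bead mass, then reoptimize the peptide dose, expecting attachment no higher than the loaded value.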